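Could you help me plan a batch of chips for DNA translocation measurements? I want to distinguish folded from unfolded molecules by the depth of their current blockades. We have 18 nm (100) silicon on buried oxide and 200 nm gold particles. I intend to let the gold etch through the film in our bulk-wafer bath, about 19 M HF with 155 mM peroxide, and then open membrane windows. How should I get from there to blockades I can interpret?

Change the bath first, because your blockade analysis depends on the shape of the opening. Although your mixture is rich in HF, it carries about eight times too much peroxide for this film. The gold will travel sideways and cut slits under 10 nm wide and up to several micrometers long. DNA would block only a tiny fraction of the current through such an opening. At about 20 mM peroxide you get round pores, probably because the particles let go on reaching the oxide.

1. Set up with full HF precautions. At this strength, a small skin exposure can kill.

2. Mix fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume, for example 8 mL, 16 mL and 50 µL. This holds HF near 19 M and brings peroxide to about 20 mM. Match both concentrations, since their ratio may matter. Do not compromise at 40 or 80 mM, where round pores are inconsistent.

3. Tape the back of a gold-bearing 5 × 7.5 mm chip, apply 20 µL and etch for 60 seconds. Rinse and dry it according to your HF procedure. Your particles will detach and leave pores about 4–5 nm wide.

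4. Before opening windows, take SEM images of fields several micrometers across. Locate the pores by their circular oxide undercuts, about 200–300 nm in diameter. Some will have tracks beside them even in this bath, so record where those lie.

5. If you see slits instead of pores, halving the peroxide at the same HF may help. Confirm that pores still open afterward.

6. Open the windows, count the pores in each, and compare the baseline current with what that number of pores should carry. Then add DNA and sort the events by blockade depth.

Make this batch at 160:320:1, and take your first recordings from windows whose pores have no tracks.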